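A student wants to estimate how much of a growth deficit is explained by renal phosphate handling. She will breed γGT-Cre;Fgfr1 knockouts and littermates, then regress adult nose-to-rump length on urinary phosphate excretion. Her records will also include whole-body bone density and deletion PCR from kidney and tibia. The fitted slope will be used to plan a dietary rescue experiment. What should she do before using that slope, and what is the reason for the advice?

**1. What comes before the regression?**

She should test spine separately for excision, inspect every tail and radiograph every spine. These knockouts often have curly tails and deformed vertebrae, which could distort length.

**2. Why is tibia insufficient, and how well is this understood?**

This cross gives a spinal excision signal while long bone is negative. The malformations are clear, but the signal is thinly supported and their cause is unknown.

**3. What if spines are positive or malformed?**

Length and whole-body density are then potentially confounded. She should not treat the slope as a renal effect or base the rescue on it.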